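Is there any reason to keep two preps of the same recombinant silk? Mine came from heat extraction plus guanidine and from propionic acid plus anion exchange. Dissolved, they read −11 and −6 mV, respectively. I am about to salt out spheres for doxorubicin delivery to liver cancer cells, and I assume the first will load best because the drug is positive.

Your readings arise from dissolved chains, which refold and bury some residues as spheres form. Purification can influence that packing. Without guanidine treatment, the acid prep may end up about twice as negative and bind over 50% more doxorubicin.

Support for this is thin, so make spheres from each, take their zeta potentials in 10 mM NaCl, and measure overnight drug removal per milligram. Let those results decide. Pelleting the protein with ammonium sulfate and redissolving it in guanidine thiocyanate evens out sphere size and smoothness, but has not been shown to equalize charge or loading.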